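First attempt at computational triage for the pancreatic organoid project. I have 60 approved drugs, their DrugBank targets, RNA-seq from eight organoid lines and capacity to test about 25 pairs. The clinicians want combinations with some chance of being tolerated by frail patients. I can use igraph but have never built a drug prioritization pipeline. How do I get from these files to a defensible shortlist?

I'd rank by network proximity, filter hard on tolerability, and let single-agent responses decide the final pairs.

- Map everything to HGNC symbols and load STRING interactions scoring at least 700 into igraph, keeping the largest component.
- Keep targets above about 1 TPM in at least half your lines. Without normal controls, define disease genes from pancreatic drivers and selective DepMap dependencies.
- Score each drug's mean closest distance against 1,000 degree-matched random sets.
- Pair the best 15 or so across different pathways, and have a pharmacist exclude serious interactions and overlapping marrow, cardiac or nerve toxicity. Don't use raw distance to toxicity genes as this filter, since synergistic pairs without interaction warnings may lie closer to both disease and toxicity genes than antagonistic pairs with warnings.

Test single agents at clinically achievable unbound concentrations, then choose 20 pairs, four low-ranked comparators and one standard regimen. If proximity barely separates the drugs, rank on organoid responses instead.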